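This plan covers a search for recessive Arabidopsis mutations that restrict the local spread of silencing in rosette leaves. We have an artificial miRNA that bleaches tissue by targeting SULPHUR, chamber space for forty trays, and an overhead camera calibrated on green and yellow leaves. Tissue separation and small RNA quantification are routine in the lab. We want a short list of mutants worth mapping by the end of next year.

The customary approach is to express the amiRNA from SUC2 and look for lost vein halos. However, those halos partly reflect entry into sieve elements through primary plasmodesmata, followed by unloading in young leaves. They can persist when secondary plasmodesmata are defective. We will therefore proceed as follows.

1. We will express the amiRNA from ATML1, which is the most consequential choice. The epidermis contains little chlorophyll and joins the mesophyll through secondary plasmodesmata, so visible bleaching requires that crossing.
2. From several single-locus lines, we will choose a fertile one with clearly pale blades and green veins. Higher doses also increase stunting.
3. We will express tagged P19 from the mesophyll CA1 promoter. It should lessen bleaching, whereas a binding-defective version should not.
4. After mutagenesis, we will score M2 seedlings against the parent as chlorotic area divided by total rosette area. Partial regreening qualifies, because redundancy and the lethality of severe defects make fully green mutants unlikely.
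5. Before rejecting any plant with reduced amiRNA, we will calculate R = mesophyll amiRNA / epidermal amiRNA. An R below the parent's suggests impaired movement. A hemizygous reporter or biogenesis mutant will control for reduced supply.
6. We will require unchanged AGO1 loading, and favour mutants whose target mRNA rises in whole leaves but remains parental in epidermis.
7. We will immunoprecipitate mesophyll P19 and normalise captured amiRNA to miR159 to measure physical arrival.
8. We will measure carboxyfluorescein passage from the upper to the lower leaf surface and count plasmodesmata between layers. Normal grafts or root movement will not disqualify a mutant.

Hits may affect trafficking in general. The advantage over SUC2 is inferred from very few mutants, without parallel screens, so we will cross our hits into a SUC2 line to check it.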